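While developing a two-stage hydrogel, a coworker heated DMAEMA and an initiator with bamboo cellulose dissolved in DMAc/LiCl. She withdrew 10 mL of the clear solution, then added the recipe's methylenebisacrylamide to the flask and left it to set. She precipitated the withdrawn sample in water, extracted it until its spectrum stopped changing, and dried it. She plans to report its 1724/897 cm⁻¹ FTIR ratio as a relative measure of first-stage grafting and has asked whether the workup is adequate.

Her workup suits this sample. The concern with recipes of this type arises when DMAEMA polymerizes with a divinyl crosslinker already in the cellulose solution. Insoluble microgel can then form, become enclosed during precipitation and dominate the ester band. In that case, a mixture that still flows has to be diluted, spun and filtered before it meets water.

Here the order of operations settles the question. She took her sample before the methylenebisacrylamide went in, so the material in the spectrometer never encountered crosslinker. Its ungrafted PDMAEMA would be ordinary soluble chains, which extraction is meant to remove. What later happened in the flask has no bearing on it, and an added centrifugation would serve no purpose.

She should proceed by dividing the ester intensity at 1724 cm⁻¹ by the glycosidic intensity at 897 cm⁻¹, using consistent baselines across first-stage batches. Her description of this as a relative measure is appropriate. As always, a mass percentage would need calibration, and a claim of covalent attachment would need further evidence.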